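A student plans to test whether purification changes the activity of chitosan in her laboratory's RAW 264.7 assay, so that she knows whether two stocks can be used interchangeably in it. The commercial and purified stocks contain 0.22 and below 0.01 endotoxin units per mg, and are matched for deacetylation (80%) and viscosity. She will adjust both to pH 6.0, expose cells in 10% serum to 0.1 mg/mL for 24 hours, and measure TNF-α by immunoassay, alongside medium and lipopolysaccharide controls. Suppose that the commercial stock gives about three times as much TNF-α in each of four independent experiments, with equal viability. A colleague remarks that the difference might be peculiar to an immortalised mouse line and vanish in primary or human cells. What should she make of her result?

Your colleague could be right that other cells would respond differently. RAW 264.7 cells differ from primary macrophages and human monocytes in their receptors and sensitivity, so the threefold gap might shrink or grow elsewhere. But your question is whether the stocks can be swapped in your RAW 264.7 assay, and you have tested exactly that system. Even a complete absence of the difference in human cells would leave your decision unchanged. It would matter only if you went on to make a general claim about chitosan's activity.

It is also tempting to attribute the gap to endotoxin. At 0.1 mg/mL, the commercial stock supplies 0.022 EU/mL, roughly 2 pg/mL of typical lipopolysaccharide, against less than 0.001 EU/mL from the purified stock. That is low for explaining a threefold change on its own. Chitosan binds endotoxin and can mask it in the assay, however, and purification may also remove other stimulants or alter how the polymer aggregates in medium. This leaves the cause open, but each of those would be a real difference between the stocks as you use them. Matching pH, deacetylation and viscosity, together with equal viability, already makes the obvious alternative explanations unlikely.

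You should conclude that the stocks are not interchangeable in this assay: at 0.1 mg/mL for 24 hours, the commercial material reproducibly gives about three times as much TNF-α. Use one stock throughout a study, preferably the purified one if you want to minimise contaminant effects, and do not pool results across the two. Report the finding as lower TNF-α induction by the purified stock in RAW 264.7 cells, without assigning it specifically to endotoxin removal. You do not need primary or human cells to make that decision.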